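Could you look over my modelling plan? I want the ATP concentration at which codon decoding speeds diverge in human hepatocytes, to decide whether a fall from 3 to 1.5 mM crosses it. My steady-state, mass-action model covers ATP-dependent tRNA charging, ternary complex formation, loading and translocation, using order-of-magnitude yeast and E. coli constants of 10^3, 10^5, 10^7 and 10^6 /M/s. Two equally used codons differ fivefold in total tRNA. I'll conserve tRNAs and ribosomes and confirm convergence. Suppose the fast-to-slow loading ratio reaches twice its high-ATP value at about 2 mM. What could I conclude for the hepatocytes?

Let's start with where the 2 mM comes from. At steady state, equally used codons carry equal flux, so with the same charging constant they need equal amounts of uncharged tRNA. As ATP falls, that amount grows and eats into the scarce tRNA's pool first. If the remainder is mostly ternary complex, the loading ratio per waiting ribosome doubles from five to ten when a little over half the scarce tRNA is uncharged. So the divergence makes sense.

But ATP enters our charging rate only as a product with the charging constant. If that constant is three times larger, the same curve crosses at about 0.7 mM, and if it is three times smaller, at 6 mM. To stay between 1.5 and 3 mM, it can be only about a third higher or a third lower than we assumed. We know it to an order of magnitude, from other organisms, which alone allows roughly 0.2 to 20 mM. Pool sizes add more uncertainty, and convergence only tells us that we solved the equations.

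We have also made charging proportional to ATP, whereas real synthetases saturate, typically with Michaelis constants of tens to hundreds of micromolar. Taking 0.1 to 0.5 mM as a rough range, our fall would slow charging by about 3 to 13%, against the model's 50%. Accompanying changes in AMP, GTP and initiation could matter, but this ATP dependence doesn't capture them.

We could therefore conclude that limited charging can widen decoding differences, but not that hepatocytes cross a threshold between 3 and 1.5 mM. The 2 mM value reflects our chosen constants, and saturation makes a doubling from ATP supply alone unlikely over that range. We should add saturable charging, use human kinetics and hepatocyte pool sizes, and report the range of thresholds. Deciding the real case needs tRNA charging measurements and codon-resolved ribosome profiling in hepatocytes at both measured ATP levels.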